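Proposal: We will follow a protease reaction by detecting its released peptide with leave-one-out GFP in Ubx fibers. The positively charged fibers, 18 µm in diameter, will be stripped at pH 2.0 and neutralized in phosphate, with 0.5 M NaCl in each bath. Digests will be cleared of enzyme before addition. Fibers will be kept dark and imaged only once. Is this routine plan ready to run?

Review: Photobleaching is the obvious concern, but a single exposure after dark storage leaves little opportunity for it.

My concern is the assumption that the support takes no part in the chemistry. An extensive surface can retain molecules through numerous weak interactions, without having been designed to bind anything. Some membranes meant to catch only protein-linked RNA also keep free RNA. The mechanism there is unknown, but it shows why a support's passivity cannot be assumed.

In this proposal the support is Ubx, and the molecule at risk is the sensor. A sensor held against its scaffold would stay dark even in a complete digest, and you would conclude that the protease was inactive.

After stripping, negative residues around the GFP's empty pocket seem to bind the positive fiber and obstruct fresh peptide. The proposed 0.5 M NaCl does not overcome this, so please revise both baths to 1.0–1.25 M before running. That window is empirical, and 1.5 M gives excessive background. I suggest 1.25 M in 100 mM glycine-HCl for stripping, and the same in three washes of 100 mM phosphate, pH 8.0. Confirm that 120 µM pure peptide brightens these fibers relative to buffer alone before interpreting any digest.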